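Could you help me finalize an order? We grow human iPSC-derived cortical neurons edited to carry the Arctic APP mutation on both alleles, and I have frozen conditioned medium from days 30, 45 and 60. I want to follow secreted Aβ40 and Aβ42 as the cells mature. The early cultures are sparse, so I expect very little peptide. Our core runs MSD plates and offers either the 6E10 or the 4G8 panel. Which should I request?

Most people would pick 6E10, because Arctic alters the 4G8 epitope. However, binding can survive a substitution, and background and peptide forms also affect sensitivity. For young Arctic knock-in mouse brain, 4G8 is reportedly the more sensitive kit, though evidence is thin and may not transfer to medium.

Run serial dilutions of one day-30 pool on both panels. For each peptide, choose whichever stays quantifiable at the greatest dilution with acceptable linearity and spike recovery. Even the winner may under-read, so calibrate with synthetic Arctic peptides before quoting absolute concentrations.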